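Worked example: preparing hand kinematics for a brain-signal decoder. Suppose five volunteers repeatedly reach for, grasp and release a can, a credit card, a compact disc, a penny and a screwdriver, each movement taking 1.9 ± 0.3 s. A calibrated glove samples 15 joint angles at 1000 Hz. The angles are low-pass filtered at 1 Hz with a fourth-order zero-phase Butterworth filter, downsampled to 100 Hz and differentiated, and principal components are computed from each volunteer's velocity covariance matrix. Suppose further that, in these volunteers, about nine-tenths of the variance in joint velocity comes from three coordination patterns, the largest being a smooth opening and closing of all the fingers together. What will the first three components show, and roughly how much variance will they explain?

The coordination patterns begin as joint rotations, which the calibrated glove converts to angles. The main opportunity for loss is the 1 Hz filter. One opening and closing over 1.9 s has a fundamental near 0.5 Hz. A fourth-order Butterworth run forwards and backwards retains roughly 99% of the amplitude there, 86% at 0.8 Hz, half at 1 Hz and 4% at 1.5 Hz. The broad movement therefore survives, although quick releases and contact adjustments are blunted, and tremor and most sensor noise are left behind.

Because the same linear filter acts on every joint, it changes each pattern's time course while preserving the proportions among its joints. A leading pattern would disappear only if nearly all its activity lay above about 1 Hz. That is unlikely for hand shaping that develops over the reach, especially the smooth dominant pattern, although the second and third could change in relative size. Downsampling to 100 Hz then loses essentially nothing. Differentiation removes static posture and emphasises faster content, but the high-frequency noise it would amplify has already gone.

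Finally, covariance PCA gives most weight to the joints with the largest velocity variation, which matches the terms of the supposition. It also forces the components to be orthogonal, so they can span the three patterns without matching each one individually.

The first component should show the fingers opening and closing together, with same-sign loadings across the flexion joints and alternating velocity lobes through grasp and release. The second and third should capture the other two patterns or mixtures of them, plausibly involving finger spread and thumb movement, and varying between volunteers. Together they should explain about 90% of the filtered velocity variance, possibly a little more because smoothing removes poorly coordinated fast motion.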